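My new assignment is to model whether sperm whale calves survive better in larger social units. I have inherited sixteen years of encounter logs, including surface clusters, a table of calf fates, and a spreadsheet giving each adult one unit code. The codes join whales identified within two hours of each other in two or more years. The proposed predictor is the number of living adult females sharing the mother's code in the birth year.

Everything rests on whether that count describes the company a calf actually had. A code built from sixteen years of permanent links projects late friendships backwards. If two units merged near the end, an early calf gets credited with females it rarely met, which could distort any effect of size. Hunting for a stray connecting link will not help, since a merger supplies plenty.

Before modelling, then, I will make one association matrix per code per well-sampled year. Each entry will be 2x/(a+b), for x days clustered together and a and b days on which each whale was seen. I will use eigenvector-based modularity, with about 0.3 as my warning level, and track how many days any subsets shared each year.

If they converge and stay together, I will restore the original codes and add the merger timing as a separate variable. If they drift in and out, I will keep the code and tag its modules. There is no tested dividing line, so I will fit survival using both counts and flag births in poorly observed years.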